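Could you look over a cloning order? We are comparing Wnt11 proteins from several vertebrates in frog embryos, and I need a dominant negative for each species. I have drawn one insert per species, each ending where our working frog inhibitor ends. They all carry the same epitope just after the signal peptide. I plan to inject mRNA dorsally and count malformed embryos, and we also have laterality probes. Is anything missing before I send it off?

Order several inserts per species. Otherwise, an unlucky endpoint could look like a species that makes poor inhibitors. Even a clean ending at the conserved cysteine can disappoint. Human WNT11 inhibits better when trimmed another 12 residues, while frog Wnt11b inhibits worse. Evidence beyond that pair is lacking here, so each ortholog needs its own comparison.

Keep your aligned designs, add versions about 12 residues shorter, and include further neighbors if funds allow. Leave all the ends free of added residues. Give siblings equal mRNA doses, using full-length ligands and your frog inhibitor as benchmarks.

Blot for your epitope, correct for loading, and express each signal relative to full length. Use your pitx2c probe to sort embryos into left, right, bilateral and absent classes. Malformation counts alone mix inhibition with overactivation. For each species, take forward a plentiful protein that increases absent expression, since mainly bilateral staining suggests active ligand.

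Confirm reduced organizer nodal1 after plasmid injection, try wild-type rescue, and base group sizes on each winner's pilot.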